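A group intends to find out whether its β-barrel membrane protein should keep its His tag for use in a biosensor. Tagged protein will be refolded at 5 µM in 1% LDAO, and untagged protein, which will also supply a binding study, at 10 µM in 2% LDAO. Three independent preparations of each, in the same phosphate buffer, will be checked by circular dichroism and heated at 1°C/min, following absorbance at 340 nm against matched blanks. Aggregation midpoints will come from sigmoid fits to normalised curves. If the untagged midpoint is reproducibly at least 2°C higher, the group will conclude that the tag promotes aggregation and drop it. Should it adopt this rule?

Absorbance at 340 nm in these samples is essentially light lost to scattering, so the fitted midpoint marks the temperature at which turbidity is halfway to its plateau during a particular heating ramp. The group wants a shift in that temperature to mean that the tag promotes aggregation. Turbidity is a reasonable indicator of aggregation, but attributing the shift to the tag requires that nothing else differing between the cuvettes could move it by 2°C.

Here the untagged sample has twice the protein and twice the detergent. More protein generally means more frequent encounters and earlier visible aggregation. More LDAO provides more micelles, which may keep unfolding barrels apart and delay it. I am tempted by the fact that the detergent-to-protein ratio is constant, and both samples are far above the critical micelle concentration. But that only makes micelle occupancy similar. The number of protein-bearing particles per volume still doubles, and irreversible aggregation during a ramp depends on rates. I have no grounds to expect the opposing effects to cancel within 2°C.

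Do the controls close that gap? Matched blanks subtract the detergent's own signal, leaving its effect on the protein untouched. Normalisation removes differences in amplitude but preserves shifts along the temperature axis. Circular dichroism guards against gross misfolding, and the shared phosphate buffer removes buffer composition as an explanation. Three independent preparations will establish reproducibility, but a concentration effect would reproduce just as faithfully as a tag effect. The rule could therefore discard a harmless tag that might be useful for sensor attachment, or retain a harmful one whose effect was masked.

The remedy is cheap, since the binding study need not dictate the conditions of this comparison. Diluting the untagged stock twofold would match the final composition, although it would leave any difference in refolding yield or initial aggregates.

The group should not adopt the rule with these samples. It should refold a portion of each untagged preparation at 5 µM in 1% LDAO, alongside the tagged protein, and apply the 2°C threshold to that comparison.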